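Where does pollution go when a model has no place for its source? Set gas combustion to zero when apportioning airborne carbon, and the estimate for garbage burning can climb, probably because it inherits shared chemical markers. The fit barely suffers. In general, a wrongly fixed term shifts the adjustable ones without announcing itself.

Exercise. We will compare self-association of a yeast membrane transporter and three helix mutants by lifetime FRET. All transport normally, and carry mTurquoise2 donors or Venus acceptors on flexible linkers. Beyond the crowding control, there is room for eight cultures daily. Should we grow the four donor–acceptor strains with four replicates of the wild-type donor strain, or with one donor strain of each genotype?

Solution. The first option measures one baseline precisely, but sets the differences between baselines to zero, just as the gas contribution was. Efficiency, like the garbage estimate, then collects whatever was left out. A longer-lived mutant donor would be misread as disrupted assembly, and a shorter-lived one as tighter assembly.

In a GFP-tagged receptor, a distant point mutation can shift the donor-only lifetime enough to erase the apparent FRET, while leaving function normal. With the cause unknown, we can only suspect the same of this transporter and fluorophore. The second option both tests and corrects for it. Image every genotype's donor-only strain daily at the same membrane and settings, and enter its amplitude-weighted lifetime as τD in that genotype's E = 1 − τDA/τD.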